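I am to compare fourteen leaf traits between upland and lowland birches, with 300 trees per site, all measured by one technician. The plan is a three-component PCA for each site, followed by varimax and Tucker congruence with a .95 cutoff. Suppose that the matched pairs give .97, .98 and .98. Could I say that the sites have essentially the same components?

Differences between observers needn't concern me, since one person measures everything. I do pause over comparing solutions fitted in isolation. Each picks up its own noise and settles on its own orientation, so even identical components can score below the cutoff. Faced with .89, I would need a joint fit to see what equal loadings cost.

But that error makes like things look unlike, and it misleads when a pair fails. In the supposed result, all three pass. Noise may well have shaved something off these values, yet restoring it would leave them above .95. Nor does varimax turn either solution toward the other.

I could report all three components as closely matching, giving the loadings and coefficients from the planned analysis.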